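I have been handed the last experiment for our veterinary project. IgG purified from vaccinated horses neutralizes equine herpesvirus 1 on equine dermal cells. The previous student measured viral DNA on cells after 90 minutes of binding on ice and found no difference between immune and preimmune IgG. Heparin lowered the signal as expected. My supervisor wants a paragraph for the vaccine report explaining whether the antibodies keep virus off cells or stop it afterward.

My first impulse is to write "afterward," but I only know what happens on ice. This virus can tether to heparan sulfate before engaging other receptors, and the heparin result shows only that we can detect tethering. The antibodies might leave that alone and still cost the virus half its stable attachment in the warm. Above all, I need binding measured at 37°C.

I will get virus with distinguishable capsid and envelope labels and hold it for two hours at 37°C with buffer, preimmune IgG or a neutralizing dose of immune IgG. Each tube will supply three assays. One measures infectivity. Another repeats the 90 minutes on ice, followed by washing and fixation. In the third, virus goes straight onto warm cells for 20 minutes. I then replace it with medium containing the same treatment and fix 100 minutes later.

I must count surface and internal particles together, so there will be no protease step. Our qPCR should give that total too, but I need imaging to score capsids without envelope signal as penetrated.

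From the warm wells I get A, immune over preimmune particles per cell, and P, immune over preimmune penetrated fraction. Normal cold binding with low A would suggest weakened stable attachment. Normal binding in both conditions with low P would support a penetration block. Polyclonal IgG could easily do both. A × P estimates relative capsid delivery, and if infection is much lower, I will say that part of the effect is unexplained.

The concern comes from a single cytomegalovirus inhibitor, in assays that differed in more than temperature, so it may not hold here. I will also fix some wells early, in case low counts reflect degradation.

For now, the report will say, "Binding on ice was not reduced; stable attachment at 37°C was not tested."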